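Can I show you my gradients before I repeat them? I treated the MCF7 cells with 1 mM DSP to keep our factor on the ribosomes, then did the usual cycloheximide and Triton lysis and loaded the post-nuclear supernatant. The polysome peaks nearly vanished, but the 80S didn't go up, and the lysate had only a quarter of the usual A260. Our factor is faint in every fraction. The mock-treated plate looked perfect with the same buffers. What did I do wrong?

Most likely you over-crosslinked, and the polysomes went into the nuclear pellet. At 1 mM, DSP can tie them to each other, the cytoskeleton and the ER, so Triton no longer releases them. Run-off or RNase damage should raise the 80S and leave total A260 roughly unchanged, whereas you lost three quarters before loading. That would also explain your faint factor.

Keeping a ribosome-associated protein soluble can take about 100-fold less DSP, so a few twofold dilutions may miss the window. The right dose for intact polysomes is uncertain, so before running more gradients, I'd do a small extraction test:

- Treat plates with 0, 1, 5, 10, 25 and 100 µM DSP for 30 minutes at room temperature, plus your original condition. Make the stock fresh in dry DMSO and rinse away the medium first.
- Add 100 µg/mL cycloheximide a few minutes before crosslinking and keep it throughout, so ribosomes don't run off in PBS.
- Quench with 50 mM Tris pH 7.5 for ten minutes, then wash cold, so crosslinking cannot continue during lysis.
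- Measure supernatant A260 and blot equal proportions of supernatant and pellet for your factor and a ribosomal protein. Heat the samples in SDS buffer with 50 to 100 mM DTT to cleave the DSP.

If both proteins move into the pellet as the dose rises, you have your answer. If you kept the original pellet, blot that first. Should it also be nearly empty, check whether cells lifted during treatment.

Take forward the doses that retain roughly 80% or more of the mock A260, and choose the lowest that holds more of your factor on polysomes than in the mock. Leave DTT out of the lysis buffer and sucrose, since it would undo the crosslinks. If extraction is still poor, shorten crosslinking to five to ten minutes or add 0.5% deoxycholate alongside the Triton. A sample treated with puromycin before DSP, without cycloheximide, will help show that heavy signal depends on translation.

If no dose gives both good extraction and retention, try 0.1% formaldehyde for ten minutes on ice, or native gradients with salt lowered to 50 to 75 mM KCl.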